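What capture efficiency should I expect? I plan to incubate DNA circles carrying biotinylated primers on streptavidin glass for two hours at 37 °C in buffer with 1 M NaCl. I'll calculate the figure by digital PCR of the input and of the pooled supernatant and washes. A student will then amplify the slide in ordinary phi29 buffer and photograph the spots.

Long strands grown on a surface can spread out, probably by clinging to it, and that corrupts any number obtained by counting them. In ordinary buffer your student may well see faint, ragged products that are easily missed or split. A spot count would call for 15% PEG 4000 during amplification.

Your figure, however, comes from liquid collected before any polymerase is added. Nothing that happens on the slide afterwards can change it, so keep the buffer as planned. Run the PCR across the ligation junction, subtract unbound circles from input, and divide by input. Expect roughly 50%.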